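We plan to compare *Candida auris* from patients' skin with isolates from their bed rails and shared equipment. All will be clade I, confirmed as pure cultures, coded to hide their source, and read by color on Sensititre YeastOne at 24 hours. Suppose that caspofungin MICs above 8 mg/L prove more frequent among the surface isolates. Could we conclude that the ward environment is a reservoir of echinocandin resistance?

Reader bias would be most reviewers' first objection, and your coding deals with it.

My concern is the gap between what the test detects and what you would claim. Resistance means growing in the presence of a drug, whereas a viability indicator needs only continuing metabolism. If strains differ in how active they remain while inhibited, the indicator will present that as a difference in resistance.

Caspofungin on YeastOne is a known instance. Some wild-type clade I isolates turn every well pink and read above 8 mg/L, although their reference MICs are 1 mg/L or less. True mutants also give pink rows. If one such wild type happened to be common on your equipment, you could report a resistant reservoir that doesn't exist. The result you describe would therefore not be enough.

To make it interpretable, examine each all-pink caspofungin row from beneath with a magnifying mirror. Set color aside and take the lowest concentration with about 50% less growth than the drug-free control, reporting an off-scale value only when none shows that reduction. This reading is off-label, so validate it on sequenced strains and apply it equally to both groups.

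Then cross-check with micafungin and anidulafungin, read by color. Sequence *FKS1* if either exceeds 0.25 mg/L, a screening threshold based on limited evidence, and compare the frequency of confirmed mutants between skin and surfaces.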